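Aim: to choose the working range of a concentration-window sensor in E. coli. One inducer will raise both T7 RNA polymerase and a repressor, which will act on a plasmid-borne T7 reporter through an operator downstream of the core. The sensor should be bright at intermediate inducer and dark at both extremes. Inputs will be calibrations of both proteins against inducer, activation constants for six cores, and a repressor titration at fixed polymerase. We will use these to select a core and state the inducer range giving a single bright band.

We will first fit the titration with a leak proportional to drive, because this governs whether the sensor stays dark at high inducer:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Here G is steady-state output, R is repressor level and x is polymerase level divided by the core's activation constant. Background β, amplitude α and exponent m will come from unrepressed measurements. K_R, n and δ will be specific to this repressor and operator arrangement.

T7 promoters leak even at saturating repressor, and the leak grows with drive. When both proteins are induced together, output can therefore climb again beyond the band. Competitive binding alone misses that climb and overestimates repression.

Each assembled promoter will also be read without polymerase, and we will verify that repressor keeps increasing along the plateau. We will then calculate G across the inducer range for all six cores.

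A core very different from the fitted one will test the predicted floor on a log scale. If it matches, we will select from the calculated curves and end the working range before any second rise reaches the bright threshold. If not, we will measure each core under co-induction.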